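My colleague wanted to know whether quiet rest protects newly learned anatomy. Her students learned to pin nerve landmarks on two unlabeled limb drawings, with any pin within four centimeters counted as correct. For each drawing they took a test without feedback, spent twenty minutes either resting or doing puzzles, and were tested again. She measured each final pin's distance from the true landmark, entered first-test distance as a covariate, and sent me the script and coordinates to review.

The outcome needs changing. With such a generous pass mark, students retain their own slightly misplaced landmarks, and those are presumably what rest would protect. The covariate cannot handle this because it carries no direction. A pin 24 millimeters off that slips 10 millimeters sideways ends 26 millimeters off, so most of the slip goes unrecorded.

She should score drift, the distance between each landmark's first and final pins: sqrt((x2 − x1)² + (y2 − y1)²). Before that, she should drop likely guesses, with first-test errors over two standard deviations above the student's mean, and match conditions on first-test error.

With conditions pooled, mean drift should be below mean final error for most students. If it is not, she should keep her original outcome. If it is, she can subtract each student's rest drift from their puzzle drift and test the differences against zero.

Evidence that drift detects effects more readily is still thin, so she should show both analyses. Accuracy matters anyway, since a student can firmly remember a nerve in the wrong place.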